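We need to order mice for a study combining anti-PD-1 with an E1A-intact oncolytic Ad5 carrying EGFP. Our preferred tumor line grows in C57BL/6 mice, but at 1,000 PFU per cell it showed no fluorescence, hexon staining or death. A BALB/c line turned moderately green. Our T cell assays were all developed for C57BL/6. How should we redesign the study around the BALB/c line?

Before switching strains, derive what darkness means. Entry precedes E1A expression, which precedes hexon and lysis. Mouse cells can stall after E1A, with EGFP undetectable. Failed entry and stalled infection therefore produce identical negatives, yet stalled cells may raise MHC I and CD80 and form treatment-responsive tumors.

It follows that E1A must decide. Blot for it 24 and 48 hours after 0, 10, 100 and 1,000 PFU per cell, including immediately washed and permissive human controls. If new E1A appears, keep your C57BL/6 line. Evidence is limited, so confirm efficacy before adding anti-PD-1.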